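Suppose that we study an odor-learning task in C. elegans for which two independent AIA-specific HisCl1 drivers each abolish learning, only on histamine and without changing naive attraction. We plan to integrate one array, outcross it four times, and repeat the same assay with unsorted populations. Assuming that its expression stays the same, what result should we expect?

A narrow intervention with a whole-animal readout raises the question of whether some bypass could preserve the behaviour. That happens in yeast unable to divide their mitochondria, where fused nets take over the retention of protein aggregates. It probably also explains why aversive butanone learning survives AIA-restricted silencing, making it necessary to silence broadly and then spare AIA.

A bypass can mislead you only if it keeps learning going while AIA is silent. In your task, two separate specific drivers each eliminate learning, so nothing is doing that. Go ahead with the specific line and your usual odor and histamine controls. Expect normal learning without histamine and its loss with histamine.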